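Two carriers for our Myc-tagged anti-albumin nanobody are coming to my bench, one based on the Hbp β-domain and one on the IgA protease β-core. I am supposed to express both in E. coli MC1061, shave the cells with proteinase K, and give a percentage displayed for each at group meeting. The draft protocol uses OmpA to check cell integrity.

I can't simply relabel percent digested as percent displayed. MC1061 cells making such fusions can keep nearly all their OmpA during shaving and still lose close to half their SurA, a soluble periplasmic protein. Why OmpA escapes is unresolved, but its survival clearly can't vouch for the periplasm.

Each carrier therefore gets its own mock and protease pair from a single induced culture. I'll quench with PMSF and measure fusion, SurA and OmpA in every tube. My slide will show 100 × (1 − treated/mock) for the three proteins side by side, next to anti-Myc immunofluorescence of cells that haven't been permeabilized.

I should fix the reading now. If SurA drops by about half, a fusion that almost vanishes has good evidence of exposure, and the SurA drop doesn't disqualify it. A fusion that also drops by about half has earned no display claim from the digest, however strong its expression. I'll recommend a carrier only when it beats its own SurA loss by a clear margin and microscopy agrees.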